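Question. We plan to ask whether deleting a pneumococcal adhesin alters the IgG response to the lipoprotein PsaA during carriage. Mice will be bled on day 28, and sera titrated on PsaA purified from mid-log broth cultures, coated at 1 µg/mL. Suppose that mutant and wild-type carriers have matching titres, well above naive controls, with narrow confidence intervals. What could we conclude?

Model answer. The coating comes from broth, while the mice meet bacteria growing as biofilms. With whole-cell lysates, that mismatch can weaken signals and hide group differences, probably because some targets are scarce in broth cells. For this to happen, the coating has to be a mixture whose proportions depend on growth.

Here it is one purified protein at a fixed concentration, and the question concerns that protein alone. The usual reading therefore holds. Report that the deletion has no appreciable effect on anti-PsaA IgG at day 28, using the assay as planned.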